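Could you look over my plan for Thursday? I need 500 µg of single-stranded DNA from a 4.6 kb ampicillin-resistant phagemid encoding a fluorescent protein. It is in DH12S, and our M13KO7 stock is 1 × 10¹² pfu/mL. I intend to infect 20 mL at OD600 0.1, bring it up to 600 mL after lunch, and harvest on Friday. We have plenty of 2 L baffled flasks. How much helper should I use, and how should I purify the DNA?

Change the order so that you grow the full volume first and infect last. In this host with this helper, the harvest depends on how many cells are infected at the outset. Infecting at OD600 0.05–0.1 costs you several-fold compared with 0.6, and topping up afterward could leave no detectable ssDNA, however much helper you use.

1. Set up three 2 L baffled flasks, each with 200 mL of 2xYT plus ampicillin. One fuller flask would aerate poorly. Grow at 37 °C and 225 rpm to OD600 0.6.
2. Calculate helper as pfu = multiplicity of infection × OD600 × 8 × 10⁸ × mL. A multiplicity of 3 takes about 3 × 10¹¹ pfu, or 0.3 mL of your stock, per flask. Going beyond 3–5 adds nothing, because nearly every cell is already infected.
3. Leave the flasks still for 30 minutes, then shake for 90 minutes.
4. Add kanamycin to 75 µg/mL and shake overnight with no added medium.
5. On Friday, digest the particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. Look for a strong phagemid band on 0.7% agarose, perhaps with faint helper DNA above it.
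6. Clear and filter the supernatant. Add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, hold at 4 °C for at least an hour, and pellet.
7. Lyse in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Purify on one high-capacity anion-exchange midi column per flask, after checking its rating. Silica or phenol-chloroform alone gives poorer template for second-strand synthesis.

A good flask can provide over 300 µg with A260/A280 near 1.8, so three leave a margin. Not every lab sees these density and dilution effects. Confirm them for your backbone beforehand by running step 5 on small cultures infected early or late at equal multiplicity, with and without dilution.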